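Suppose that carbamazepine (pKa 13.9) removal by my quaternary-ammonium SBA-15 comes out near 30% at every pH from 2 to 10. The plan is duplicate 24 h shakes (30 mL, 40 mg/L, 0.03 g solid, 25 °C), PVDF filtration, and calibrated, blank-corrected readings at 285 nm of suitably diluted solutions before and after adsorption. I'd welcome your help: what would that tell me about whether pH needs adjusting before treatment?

Removal is calculated from the ratio of two absorbances, so the first question is whether pH changes the signal independently of concentration. A shift in the 285 nm band would require a change in the chromophore, usually through ionisation. With a pKa of 13.9, only about 0.01% of carbamazepine is deprotonated at pH 10, and its very weakly basic carboxamide is essentially unprotonated at pH 2. The spectrum should therefore stay the same, and any small change would largely cancel between readings taken before and after adsorption at the same pH.

Filter loss would not cancel if only the treated sample were filtered, and it could resemble pH-independent removal. However, 30% removal means 12 mg/L, or 0.36 mg per flask. That is far more than a small PVDF filter is likely to retain from this moderately polar drug, particularly if the first portion is discarded. Filtering one solid-free solution would confirm this.

The solid could also pull the different starting pH values together, making the curve look flatter than it is. At 1 g/L it might shift unbuffered solutions in the middle of the range, so final pH is worth recording. It is unlikely to neutralise the roughly 10 mM acid at pH 2, however, and a flat response is chemically expected. The quaternary ammonium groups remain charged throughout, while the neutral drug binds through hydrophobic contacts and hydrogen bonding, with little dependence on surface charge.

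The result would therefore mean that pH adjustment is unnecessary for carbamazepine removal between pH 2 and 10 under these conditions. Uptake is about 12 mg/g, leaving about 28 mg/L in solution. Better removal would have to come from more solid or a sorbent with greater affinity, and near-neutral water can be treated as it is, which also favours the long-term stability of the silica.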